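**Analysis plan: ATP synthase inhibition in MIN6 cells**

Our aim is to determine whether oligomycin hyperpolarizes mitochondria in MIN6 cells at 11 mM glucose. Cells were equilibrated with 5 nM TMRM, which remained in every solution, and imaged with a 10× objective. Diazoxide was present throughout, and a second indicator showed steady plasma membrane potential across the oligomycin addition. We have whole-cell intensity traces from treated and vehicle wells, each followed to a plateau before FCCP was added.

Whole-cell intensities will be analyzed in the standard way. False hyperpolarization from oligomycin-induced dimming is a concern when rhodamine 123 is used in quench mode and mitochondrial light is presumed constant. TMRM at 5 nM is nonquenching, so resolving nuclei is unnecessary.

We will subtract background, normalize to the period before treatment, and compare oligomycin plateaus with vehicle, checking that FCCP lowers the signal. Since plasma membrane potential was stable, an increase over vehicle will be read as mitochondrial hyperpolarization and reported in relative units.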